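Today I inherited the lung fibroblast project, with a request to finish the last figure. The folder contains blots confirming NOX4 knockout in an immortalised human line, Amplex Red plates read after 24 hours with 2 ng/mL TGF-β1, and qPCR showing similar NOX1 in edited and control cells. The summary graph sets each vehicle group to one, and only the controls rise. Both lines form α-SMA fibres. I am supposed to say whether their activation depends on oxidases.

Data like these can arise in two ways. The cells may have lost their peroxide and activated anyway. Or they may have lost only the inducible portion, while NOX1 keeps basal production above normal. NOX1 expression need not move, since its activity depends on partners such as p22phox, which can rise after NOX4 loss. Setting each vehicle to one makes these cases look identical.

So my first job is to recover the real amounts. I will work out H₂O₂ / (mg protein × hours) for the four groups and plot them side by side. If the knockout bars are level and low, depletion worked. If they are level and high, I have another source to find.

Then I need a wider panel: the other NOX and DUOX isoforms, CYBA for p22phox, NOXO1, NOXA1, RAC1 and the NOX2 partners, with blots for anything that shifts. I won't discard a detectable isoform for being unchanged.

For a quick functional test, I will put about 2.5 µM diphenyleneiodonium on the knockout, reading peroxide at 24 hours and markers at 48. Losing both would be suggestive, but it hits other flavoproteins, so I need viability measurements and genetic evidence.

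That evidence will come from siRNA against the candidate in the knockout, where peroxide and α-SMA induction must both decline. I will go transient because a stable double knockout may never grow out. Finally, I will knock down each isoform alone and both together in unedited cells and a second line, to see whether editing created the redundancy.

I shouldn't assume the answer. Findings vary among labs, and NOX4 loss alone often impairs fibroblast activation. Even a p22phox increase would not prove cause unless lowering it to control levels reduced output. My legend can say "redundant" once the tests agree. For now, it gets "NOX4 loss was insufficient to block activation."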